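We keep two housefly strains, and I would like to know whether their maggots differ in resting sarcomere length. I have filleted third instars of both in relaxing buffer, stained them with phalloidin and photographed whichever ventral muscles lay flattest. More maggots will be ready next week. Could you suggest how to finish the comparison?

Compare fibres of similar length. In Drosophila, sarcomeres lengthen with body size even within the third instar, so a smaller strain can look abnormal. Findings differ among labs, and houseflies need their own check.

Choose one identifiable muscle and pin every fillet alike. In a pilot, plot its sarcomere length against its attachment-to-attachment length for each strain. The slope multiplied by the strains' difference in mean fibre length estimates the bias in a simple comparison.

Before next week, fix a fibre-length window that both strains occupy. The 400–500 µm used in Drosophila is only a practical choice, so derive yours from the pilot. Dissect similarly sized maggots, with spares, average eligible fibres per animal, and report exclusions. Confirm that the retained fibre lengths are balanced. If strain itself alters fibre length, present matched and unmatched results with body mass.

Also compare body shape and crawling. In Drosophila, the Tubby shape marker shortens sarcomeres and reduced contraction can lengthen them, so a remaining strain difference could be indirect.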